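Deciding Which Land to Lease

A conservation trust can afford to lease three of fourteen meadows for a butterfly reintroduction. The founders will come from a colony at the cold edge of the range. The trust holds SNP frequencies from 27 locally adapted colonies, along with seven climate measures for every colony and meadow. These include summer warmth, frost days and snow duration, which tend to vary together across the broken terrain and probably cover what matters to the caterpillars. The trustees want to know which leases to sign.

The leases depend on ranking establishment prospects. Standardize the variables, scaling meadows identically, and fit a separate latent factor mixed model for each variable. Bind the effects as columns of B, with L SNP rows. For each source-to-meadow difference vector d, calculate the geometric genomic offset, dᵀBᵀBd/L, and favor low values.

With few populations, a joint fit divides effects noisily among correlated variables, which can cost more than counting shared effects twice. Support comes only from simulations, so before signing, check whether the shortlist survives omitting each colony in turn.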